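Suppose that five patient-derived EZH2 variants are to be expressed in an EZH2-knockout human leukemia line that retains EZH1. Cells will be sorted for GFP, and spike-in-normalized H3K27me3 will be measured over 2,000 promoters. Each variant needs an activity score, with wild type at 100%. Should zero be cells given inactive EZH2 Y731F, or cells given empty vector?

One candidate removes an activity, while the other removes an entire protein, a loss to which cells can respond. Whenever a reference generates signal of its own, subtracting it takes away part of the real effect. Pharmacologists meet this with PIR3.5, a supposedly inactive control compound that, for unknown reasons, kills some leukemia cells more effectively than the inhibitor it accompanies.

Here the extra signal probably comes from the paralog EZH1. If empty vector lay a fifth of the way from dead enzyme to wild type, a variant with 20% activity would score zero and be declared inactive.

Choose Y731F. EZH1 protein rises after knockout and falls on rescue with either active or inactive EZH2, so unrescued cells appear to carry a background that the variants lack. Confirm expression and PRC2 assembly for every construct, then calculate 100 × (variant − dead)/(wild type − dead) within each replicate. Because the evidence comes from one line, report empty vector separately to show the gap in yours.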